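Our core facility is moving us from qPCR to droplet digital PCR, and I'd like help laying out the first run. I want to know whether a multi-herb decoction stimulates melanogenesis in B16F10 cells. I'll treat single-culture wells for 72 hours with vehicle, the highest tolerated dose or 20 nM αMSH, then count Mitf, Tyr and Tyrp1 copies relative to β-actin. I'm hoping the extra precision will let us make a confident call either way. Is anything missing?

Give the decoction together with 0.2 nM αMSH in an extra set of wells, and give another set that hormone dose alone. In B16F10 monoculture, an extract that stimulates melanogenesis can leave your three transcripts at baseline, yet raise them all with this priming dose. Your 20 nM control can work perfectly meanwhile. Digital counting cannot recover an increase the cells never made, so see whether your decoction needs the help.

For every sample, divide target copies by β-actin copies, allowing for any dilution. Then divide the combination's ratio by the ratio for 0.2 nM αMSH alone. Compare the remaining groups with vehicle.

Fix the assay if 20 nM fails to increase Mitf and Tyr, and reduce the priming dose if it has an effect of its own. A decoction that works alone needs no priming, while one that works only in combination should be reported as "active with priming". If both come out flat, treat B16F10 cells in HaCaT co-culture without αMSH, using mouse-specific assays for all four genes, before you make your call.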